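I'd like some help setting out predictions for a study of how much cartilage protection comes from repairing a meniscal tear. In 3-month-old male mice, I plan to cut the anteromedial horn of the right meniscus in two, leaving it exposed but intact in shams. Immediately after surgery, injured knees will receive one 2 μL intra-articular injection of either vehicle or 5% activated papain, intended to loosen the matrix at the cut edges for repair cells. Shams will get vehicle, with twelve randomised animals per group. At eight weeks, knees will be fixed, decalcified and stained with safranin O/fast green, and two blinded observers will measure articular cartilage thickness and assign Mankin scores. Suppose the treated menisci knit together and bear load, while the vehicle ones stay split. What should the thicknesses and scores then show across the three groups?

My first thought is that a split meniscus stops distributing load, so restoring it should spare the medial cartilage. That would put shams best, vehicle worst and repaired knees in between. But this ordering requires the papain to act mainly on the cut edges, and I can't see what would keep it there.

Two microlitres is enough to bathe a mouse knee, and at 5% it contains 100 µg of papain preparation. The enzyme readily cleaves aggrecan core protein, releasing the glycosaminoglycans that safranin O stains. Mouse articular cartilage is only roughly 50 to 100 µm thick, so it should be more easily penetrated than dense meniscal tissue. Indeed, intra-articular papain at around this concentration is a standard way to induce osteoarthritis in rodents.

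Could the damage be too brief to matter at eight weeks? Some enzyme will leak out or be inhibited, and surviving chondrocytes can replace proteoglycan after a mild insult. However, digestion takes only hours, and these mice will then walk on softened cartilage while the meniscus is still unhealed. I would expect surface damage and cell loss that later repair cannot reverse. Lost staining, abnormal cellularity and structural damage all feed directly into the Mankin score.

So even if the treated menisci knit and bear load, I predict that shams will have the thickest cartilage and lowest scores, vehicle knees will show mainly medial thinning and raised scores, and papain knees will probably be as bad or worse, with damage extending into the lateral compartment. That result would not show that repair fails to protect cartilage, because the comparison combines repair with enzymatic injury. I would add a sham plus papain group, score compartments separately and examine some knees within the first week. To measure protection from repair itself, I would confine the enzyme to the cut edges or use a repair method that spares cartilage.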